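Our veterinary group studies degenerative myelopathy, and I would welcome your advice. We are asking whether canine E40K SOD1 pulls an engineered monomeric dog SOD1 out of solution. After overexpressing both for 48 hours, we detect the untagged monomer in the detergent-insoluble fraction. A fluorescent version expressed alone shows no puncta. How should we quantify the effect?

Such bands arise both from recruitment and from protein turning insoluble unaided. Untagged human F50E/G51E, though almost native when purified, rivals the ALS mutant A4V in insolubility after 48 hours of HEK293FT overexpression, while its fluorescent fusions look deceptively soluble. Your dog variant may differ, so test it. Express it untagged without E40K, matching cells, expression, timing and detergent, and calculate its pellet-to-supernatant ratio beside wild-type and A4V standards. Score appearance in the pellet only if that ratio approaches wild type. Otherwise, compare ratios with and without E40K at 24 and 48 hours, and seek independent evidence of association.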